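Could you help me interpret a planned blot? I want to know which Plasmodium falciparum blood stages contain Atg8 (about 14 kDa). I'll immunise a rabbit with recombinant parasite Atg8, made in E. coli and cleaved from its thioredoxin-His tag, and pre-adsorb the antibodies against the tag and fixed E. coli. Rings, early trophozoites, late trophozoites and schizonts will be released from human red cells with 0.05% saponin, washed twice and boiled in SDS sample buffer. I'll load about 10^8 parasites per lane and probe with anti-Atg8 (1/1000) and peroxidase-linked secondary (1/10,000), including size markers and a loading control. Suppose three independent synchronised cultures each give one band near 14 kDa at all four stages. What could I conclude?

My first question is what else could give a band near 14 kDa. Globin chains run at about 15 to 16 kDa, and some haemoglobin will remain, including inside food vacuoles. However, saponin and washing remove most of it, and boiling in SDS largely separates globin from the haem that could mimic peroxidase. The rabbit also receives bacterially made Atg8, so it has no particular reason to respond to red cell proteins.

Could the antibody recognise a human Atg8 relative or another parasite protein? Mature red cells retain little autophagy machinery, and the human proteins are quite divergent. An unrelated protein would have to cross-react, match the expected size and occur at every stage, with no other bands appearing. I think that is unlikely, and a lane of identically treated uninfected cells plus a preimmune blot would be a cheap check on background.

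I would conclude that Atg8 is present in rings, early and late trophozoites, and schizonts, and therefore throughout the asexual blood cycle as sampled. The band would not establish active autophagy or lipidation state, since free and lipidated Atg8 may run together on an ordinary gel.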